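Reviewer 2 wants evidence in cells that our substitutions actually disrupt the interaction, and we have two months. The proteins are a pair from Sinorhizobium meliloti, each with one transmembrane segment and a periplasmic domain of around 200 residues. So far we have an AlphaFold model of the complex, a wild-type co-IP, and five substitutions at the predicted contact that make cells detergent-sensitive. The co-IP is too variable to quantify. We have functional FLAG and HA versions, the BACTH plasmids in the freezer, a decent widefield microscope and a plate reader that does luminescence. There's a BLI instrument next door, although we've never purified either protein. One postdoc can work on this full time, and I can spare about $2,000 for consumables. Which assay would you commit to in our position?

I would commit to site-specific disulfide cross-linking in Sinorhizobium, using your functional FLAG and HA versions. It suits periplasmic domains, tests the predicted contact in the native host, and traps the complex before the solubilization and washing that probably make your co-IP variable. Primers, sequencing and westerns should fit your budget.

Choose six to eight residue pairs from confident parts of the model, with beta carbons about 4 to 6 Å apart, avoiding your five positions and any native disulfides. Put one cysteine in each partner, express near native levels, and confirm detergent resistance. Test exponential cultures with and without about 0.3 mM copper phenanthroline for ten minutes, then quench with EDTA and 20 mM N-ethylmaleimide before lysis. On nonreducing westerns, you want a band that carries both tags, requires both cysteines and disappears with DTT. Include a distant cysteine pair as a negative control.

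Allow four weeks to find two good pairs, then three to add the substitutions and run three biological replicates. Quantify the fraction cross-linked, and show total protein on reducing blots, because the reviewer will ask whether the mutants are simply unstable. A harmless surface substitution makes a good control, and loss at both pairs argues against a merely local change in geometry.

I would also try BACTH in the first fortnight, because it costs little. Full-length membrane fusions can stay positive despite a damaged interface, so alongside those, tagged on their cytoplasmic ends, test the two periplasmic domains alone. Put T18 or T25 in place of each tail and transmembrane segment, with no signal peptide, so they stay in the cytoplasm, free of membrane tethering and envelope partners. I wouldn't depend on it, since this is a tactic for self-interaction that may not carry over to your pair, and it won't work if binding needs the helices, disulfides or periplasmic cofactors. Test the wild-type pair first. If it is clearly positive and stable mutants drop, that may be enough.

If no pair cross-links by week four, fall back on DSP cross-linking before your co-IP, which needs no new constructs. NanoBiT would be better for ranking many mutants, but needs new fusions and can also report mere membrane proximity. I would leave BLI alone, as two new purifications could consume both months without providing evidence in cells.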